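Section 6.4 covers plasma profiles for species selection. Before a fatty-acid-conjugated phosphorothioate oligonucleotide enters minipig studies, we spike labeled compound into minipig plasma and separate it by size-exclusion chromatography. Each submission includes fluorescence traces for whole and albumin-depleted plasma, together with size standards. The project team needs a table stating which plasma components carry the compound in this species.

1. Label peaks by size only. Signal at 60–80 kDa does not prove albumin binding, because the backbone binds similarly sized proteins, including histidine-rich glycoprotein (HRG).

2. Measure Kd for albumin, HRG, transferrin, HDL and LDL by fluorescence polarization with 2 nM probe. Test both conjugated and unconjugated compound to expose backbone binding. Use pig components, since species may differ.

3. Calculate w = C/Kd for every carrier, where C is its molar binding-site concentration. Its share at trace probe levels is about w/(1 + Σw). This step matters most, because a scarce, tight binder can outweigh the lipoproteins combined.

4. Recalculate without albumin, using concentrations measured after depletion, and sum the shares in each elution window. The main peak may stay put, so persistence alone does not mean that depletion failed.

5. Compare the prediction with the traces, including free-probe and unconjugated controls. Columns can lose rapidly dissociating complexes.

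6. Name a carrier only after selective depletion and add-back. HRG remains an unconfirmed candidate, and elution position cannot identify it.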